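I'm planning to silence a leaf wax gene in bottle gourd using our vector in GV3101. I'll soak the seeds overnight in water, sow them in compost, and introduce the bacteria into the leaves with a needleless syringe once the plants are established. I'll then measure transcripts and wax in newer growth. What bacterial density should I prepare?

Soaked gourd seeds and an inoculum to choose bring to mind a case of overdosing, in which extra input lowers the return. When germinated seeds sit in Agrobacterium for many hours, silencing peaks around OD600 0.4 and falls steeply by 1.0, perhaps because the seedlings are overloaded.

That result depends on the seeds being steeped in bacteria. Yours meet only water, and the inoculum goes into established leaves, which is the use that the customary density is meant for.

Prepare the usual OD600 of about 1.0. Grow the culture at 28°C for about 24 hours, resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and infiltrate your test and control plants as normal.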